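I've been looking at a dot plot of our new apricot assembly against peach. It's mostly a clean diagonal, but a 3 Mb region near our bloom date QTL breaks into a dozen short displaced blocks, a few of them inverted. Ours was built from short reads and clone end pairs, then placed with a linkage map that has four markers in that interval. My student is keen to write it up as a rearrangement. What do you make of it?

My bet is scaffolding error. Four markers cannot order and orient a dozen blocks, and clone end pairs can easily misplace contigs several times shorter than their inserts, because the links skip immediate neighbours. A true inversion would usually give one reversed segment.

I'd have your student check these in order:

1. Overlay contig boundaries, gaps and markers on the plot, using unique alignments only. Breaks at runs of Ns or scaffold ends point to assembly error, and a scaffold with one marker has no map-supported orientation. This takes an afternoon.
2. Align the interval to published long-read apricot assemblies and another Prunus, such as almond. If they match peach, your order is probably wrong, although a cultivar-specific change remains possible.
3. Map your reads and clone pairs to both arrangements. A real junction should lie in continuous sequence, with normal depth and several consistent spanning pairs.
4. Test any surviving junctions by PCR and sequencing, with peach as a control. If repeats prevent that, or the region is central to the thesis, about 30× HiFi from the same tree should settle it.

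If the blocks fit into each other's scaffold gaps, order the original contigs against another apricot assembly before adding the clone pairs back. That borrowed order cannot itself test for a rearrangement.

I wouldn't write up a rearrangement without confirmed junctions. The QTL itself rests on segregation and should stand, but its candidate gene list could be wrong. Use the flanking markers to pull the interval from a long-read apricot assembly, and look for missing genes among your unplaced scaffolds.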